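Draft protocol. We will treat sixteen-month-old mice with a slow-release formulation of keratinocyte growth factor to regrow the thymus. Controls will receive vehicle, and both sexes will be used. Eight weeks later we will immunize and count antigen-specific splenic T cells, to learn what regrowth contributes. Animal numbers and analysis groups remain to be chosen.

Comments. Identically treated individuals needn't respond identically, and a summary dominated by the unchanged ones hides the rest. Drug suspensions show the pattern when a few crystals grow into needles while average particle size stays steady. Here, mice without regrowth would make its contribution look too small.

After Myc induction in aged thymic epithelium, only about a third of mice regrow, despite equal reporter expression in the others. Your treatment may be more uniform, so check.

1. In an unimmunized pilot, calibrate ultrasound against thymic cellularity, fix a cutoff, and estimate the responding fraction.
2. Divide the responders needed by that fraction. With Myc, this means at least tripling the cohort.
3. If regrowth varies, scan before immunization and analyse enlarged, unenlarged and vehicle mice separately.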